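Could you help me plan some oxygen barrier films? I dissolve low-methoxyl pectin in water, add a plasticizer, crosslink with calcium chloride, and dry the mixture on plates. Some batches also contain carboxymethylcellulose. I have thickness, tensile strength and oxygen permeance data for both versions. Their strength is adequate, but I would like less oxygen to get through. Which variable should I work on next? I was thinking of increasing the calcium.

Hold the calcium dose steady and change its counter-ion. The chloride salt acidifies an unbuffered casting mixture to around 3.5, which is pectin's pKa. Half the carboxyl groups are then protonated and poorly placed to bind calcium, and a larger dose risks cracking without correcting this. Acetate and propionate bring the pH to roughly 4.4–4.8 and tend to lower oxygen permeance. Fuller crosslinking is the likely reason, although it is unproven.

Replace each gram of anhydrous calcium chloride with 1.68 g of anhydrous calcium propionate. If your bottle holds the dihydrate, use 1.27 g per gram. Calcium acetate monohydrate also serves, at 176 mg per mmol of calcium.

Feed the dissolved salt gradually into the vigorously stirred polymer at 75 °C, mix for half an hour, and take the pH once it cools. Expect a more viscous liquid, which may need blade casting.

Not every laboratory finds a benefit, and glycerol or moisture may alter it. Test replicates against equimolar chloride films at your working humidity, comparing permeance multiplied by thickness.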